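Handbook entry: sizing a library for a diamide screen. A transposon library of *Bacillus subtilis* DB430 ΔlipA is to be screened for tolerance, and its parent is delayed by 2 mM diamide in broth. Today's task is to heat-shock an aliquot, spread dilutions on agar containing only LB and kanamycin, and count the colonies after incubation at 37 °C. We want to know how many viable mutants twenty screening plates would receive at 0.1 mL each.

Extra calibration is needed when diamide goes into the agar, because this heat-shocked library gives no colonies within 40 hours at even a fifth of the broth dose. Today's plates contain no diamide, so the standard viable count is correct.

1. Heat-shock the aliquot as you will for the screen, so that the count represents the cells you will actually spread.
2. Make tenfold serial dilutions, mixing each well, because the undiluted suspension will probably be too dense to count.
3. Spread 0.1 mL of each dilution on duplicate plates at the usual kanamycin concentration. The antibiotic restricts the count to cells carrying the transposon marker.
4. Incubate overnight at 37 °C and count plates with roughly 30 to 300 colonies, which limits both sampling noise and overlap.
5. Multiply the mean count by the dilution factor and divide by 0.1 mL to obtain resistant colony-forming units per mL.
6. Multiply that titre by 0.1 mL and by twenty plates, and record the result as the number of cells the screen will cover.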